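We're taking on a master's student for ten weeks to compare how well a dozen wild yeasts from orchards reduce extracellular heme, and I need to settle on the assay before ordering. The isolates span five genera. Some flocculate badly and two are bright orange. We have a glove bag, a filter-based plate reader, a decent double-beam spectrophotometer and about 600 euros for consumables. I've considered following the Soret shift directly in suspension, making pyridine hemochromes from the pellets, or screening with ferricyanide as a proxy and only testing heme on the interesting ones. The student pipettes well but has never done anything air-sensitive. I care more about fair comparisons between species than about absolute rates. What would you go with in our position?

I'd make pellet hemochromes for all twelve, since hemin tends to stick to yeast and clearing the extract removes the flocs. Extract gently, because the usual 40% pyridine inflates apparent reduction, probably by releasing cell contents. Ferricyanide may rank species differently from heme.

Start with washed log-phase cells (roughly 5 to 10 OD units), 5 µM hemin and 2% glucose in 500 µL of deoxygenated PBS per tube. At 0, 30, 60 and 120 minutes, spin inside the bag, resuspend in 600 µL of 10% pyridine in 0.2 M NaOH for one to two minutes, and spin again. Bring the cleared extract to 20% pyridine and read 557 nm in septum cuvettes on the double-beam. Add dithionite and rescan for each sample's fully reduced reference. Use three independent cultures, include no-cell controls and no-hemin pigment blanks, and normalize slopes to dry weight, since flocculation makes OD unreliable.

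The weakness is that leakage and binding may differ between genera, so report the fraction recovered too. Pilot one flocculent, one orange and one easy isolate before placing the full order, checking that readings hold for fifteen minutes. If little heme sticks, measure the Soret shift in cleared supernatants. Ferricyanide makes a useful companion assay if your reader has a filter near 420 nm.

Spend the money mainly on sealable cuvettes, gas and oxygen indicators. Give the student the first two weeks to practise until reduced heme, without excess dithionite, survives the whole procedure. Putting plastics in the purged bag overnight helps considerably.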